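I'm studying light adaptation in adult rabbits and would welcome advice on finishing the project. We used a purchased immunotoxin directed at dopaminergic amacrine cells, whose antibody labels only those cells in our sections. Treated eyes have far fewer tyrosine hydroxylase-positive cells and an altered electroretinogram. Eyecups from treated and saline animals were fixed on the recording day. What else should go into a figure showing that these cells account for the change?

The figure needs to show what happened in the other layers. Your antibody test maps binding, but living cells may take up a conjugate and die without ever staining. With starburst immunotoxins, horizontal cell loss can rival the intended lesion. I cannot say whether your reagent does anything similar, so look directly.

Prepare vertical sections at matched distances from the visual streak. In saline tissue, establish which classes calbindin and calretinin label, making sure that horizontal cells are covered. Add a ganglion cell marker and DAPI for thickness. Since you measured electroretinograms, examine bipolar cells and photoreceptors too.

Score each class by depth and morphology, in cells per millimeter for each rabbit. An overall count would bury the loss of a rare class. Plot 1 − (treated density / control density) for all classes next to the dopaminergic value, with confidence intervals, and test unexpected deficits with another marker.

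If a second population is markedly depleted, report that the treatment changed adaptation. Assigning the change to dopaminergic cells would then need a separate, more selective manipulation.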